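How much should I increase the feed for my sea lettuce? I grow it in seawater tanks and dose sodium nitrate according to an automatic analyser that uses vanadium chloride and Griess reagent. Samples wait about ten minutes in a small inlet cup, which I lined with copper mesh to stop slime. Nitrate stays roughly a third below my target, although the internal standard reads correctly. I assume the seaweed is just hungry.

Hold off on extra feed until you have tried measuring without that mesh. Ten minutes is long enough for it to put around 5–10 µM copper into a few millilitres, and your chemistry starts suffering near 2 µM.

Vanadium(III) turns Cu(II) into Cu(I). This hampers nitrate reduction and is believed to destroy the diazonium compound from which the pink dye forms. Losing a third of the reading is entirely plausible. An internal standard that skips the cup would still look perfect.

To find out, scoop up some fresh tank water and divide it between your lined cup and a clean plastic one. Wait the usual ten minutes, measure both, and repeat several times. Your percentage error is 100 × (lined/plain − 1). A negative value larger than the variation among repeats implicates the mesh.

For everyday use, switch to a 0.45 µm polyethersulfone filter in a plastic holder and replace it before slime builds up. Confirm the readings with an independently analysed tank sample. If nitrate is still below target then, raise the dose.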